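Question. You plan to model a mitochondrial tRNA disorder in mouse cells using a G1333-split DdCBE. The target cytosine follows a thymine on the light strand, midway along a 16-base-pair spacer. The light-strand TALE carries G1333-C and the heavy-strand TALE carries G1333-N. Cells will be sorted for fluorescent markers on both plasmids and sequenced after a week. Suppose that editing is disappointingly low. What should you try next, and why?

Model answer. Poor transfection is the obvious suspect, but sorting for both markers means that the sequenced cells received both plasmids.

What remains untested is an asymmetric enzyme placed in only one of its two possible orientations. When such an editor reassembles between its DNA-binding arms, the arrangement of its halves influences which strand it acts on. The reason is probably geometric, with each arrangement presenting the active site differently to the helix. Low activity at one base therefore needn't mean that the arms bind badly.

Here the C-terminal half is on the TALE recognizing the very strand to be edited. For a central cytosine this is the less favourable arrangement, so the result probably understates what the site allows. Ordering new TALEs or abandoning the model would be premature.

The next step is to keep both TALEs and exchange their halves. G1333-C belongs on the TALE recognizing the strand opposite the target, here the heavy strand, and G1333-N on the light-strand TALE. Run both versions together and sequence sorted cells at one week. The swap should improve editing, although the gain must be measured. Then sequence the whole mitochondrial genome alongside untreated cells. If off-target editing is high, insert a hammerhead ribozyme between the stop codon and polyadenylation signal, join the monomers with T2A, or combine the two to approach background, checking that enough tRNA editing remains.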